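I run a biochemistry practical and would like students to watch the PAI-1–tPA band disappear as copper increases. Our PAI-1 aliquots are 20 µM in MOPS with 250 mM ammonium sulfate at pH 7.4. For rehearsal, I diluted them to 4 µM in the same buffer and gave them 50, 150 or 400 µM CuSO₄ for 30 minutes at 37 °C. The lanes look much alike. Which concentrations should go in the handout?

Your concentrations may be fine once you change the diluent. Ammonium sulfate at 250 mM suppresses copper inactivation, putting the halfway point beyond 1000 µM. At 100 mM, it should fall near 150 µM.

Keep the aliquots chilled as supplied. Just before incubation, have students mix 10 µL of protein with 40 µL of pH-corrected MOPS containing the copper and 62.5 mM ammonium sulfate, giving 100 mM overall. Rehearse this once with a copper-free tube and an added 1000 µM dose, and confirm that the band fades before printing the handout.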